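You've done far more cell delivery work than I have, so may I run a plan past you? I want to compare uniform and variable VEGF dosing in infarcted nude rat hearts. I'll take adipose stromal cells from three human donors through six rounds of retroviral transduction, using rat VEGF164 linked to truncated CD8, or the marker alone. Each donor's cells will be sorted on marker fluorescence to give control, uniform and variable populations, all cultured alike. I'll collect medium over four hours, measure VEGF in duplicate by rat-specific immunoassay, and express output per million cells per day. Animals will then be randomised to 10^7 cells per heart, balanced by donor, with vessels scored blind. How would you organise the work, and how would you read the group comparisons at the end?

Let's imagine we reached the wrong conclusion although the sorts, immunoassays and control hearts all looked fine. What could we have missed?

One candidate is the cells' own human VEGF, which the rat assay cannot see. As rough estimates, adipose stromal cells make a few nanograms per million cells per day, while a strong retroviral cassette gives tens to a hundred or more. Hypoxia may raise the human contribution severalfold, but our groups share donors, transduction, sorting and culture. To create a false difference, that background would have to diverge between matched populations by a sizeable fraction of the transgene dose. That is unlikely, and the marker-only hearts already capture its shared effect.

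The other candidate is that medium reports an average, whereas vessels respond locally because VEGF164 binds matrix near its source. Could our uniform population hide high producers? Since VEGF and CD8 are linked, fluorescence should track output cell by cell, including differences in copy number after six transductions. A narrow gate will broaden somewhat during expansion, but it would have to regain much of the excluded high tail to erase the contrast. That is also unlikely, and a flow profile at injection will show it.

So we can proceed as planned. For each donor, we sort a narrow, moderate band for uniform dosing and the broad positive range for variable dosing, aiming for similar mean output. We expand them in parallel, record marker spread and secretion near injection, and randomise within donor. We then compare each VEGF group with its marker-only control to measure the effect of added VEGF, and uniform with variable to measure the effect of distribution. If their measured means differ substantially, that comparison reflects dose as well. We should score vessel shape and calibre alongside density, because both VEGF groups will probably gain vessels, with mostly normal capillaries after uniform dosing and patches of enlarged, angioma-like vessels after variable dosing.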